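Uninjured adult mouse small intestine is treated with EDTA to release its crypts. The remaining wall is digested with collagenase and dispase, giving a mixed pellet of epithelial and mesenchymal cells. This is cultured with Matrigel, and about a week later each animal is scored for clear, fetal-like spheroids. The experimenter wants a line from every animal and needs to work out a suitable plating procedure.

The telling detail is that the tissue is uninjured, so the founder cells are probably quiescent. A positive score requires both their presence and their activation. Spreading on a surface may supply an injury-like trigger, though this is unproven. Cells suspended in gel miss that step, even above an underlay, and roughly two thirds of mice then score negative.

It follows that attachment must precede embedding. Seed the cells in liquid medium onto set Matrigel, incubate for one hour at 37°C, remove the liquid gently, and cover with more Matrigel. Most or all animals should then yield spheroids.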